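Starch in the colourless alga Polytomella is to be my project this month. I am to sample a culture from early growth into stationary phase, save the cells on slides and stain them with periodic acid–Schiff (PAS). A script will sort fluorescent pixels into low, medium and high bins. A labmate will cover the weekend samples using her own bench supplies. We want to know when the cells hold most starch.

A rushed analysis could report weekend dips in starch that really reflect whose fixative was used. With fixed thresholds, any loss of staining pushes pixels into lower bins.

My reason for caring comes from Toxoplasma cysts purified from mouse brain. Their amylopectin gives less PAS fluorescence when they are fixed and kept in −20 °C methanol than when paraformaldehyde and cold buffer are used, though the time course keeps its general shape. I can't assume the same of an alga. Still, the usual argument for alcohol, that it stops glycogen dissolving away, has little force for insoluble starch.

To find out here, I can divide a starch-rich sample among replicate slides, preserve half each way and match their storage time. I'd stain them in one batch and use a single exposure below saturation, looking for a gap in mean brightness beyond the slide-to-slide scatter.

For the series itself, we will both follow one card: 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), then PBS at 4 °C. Anything preserved differently stays off the curve.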